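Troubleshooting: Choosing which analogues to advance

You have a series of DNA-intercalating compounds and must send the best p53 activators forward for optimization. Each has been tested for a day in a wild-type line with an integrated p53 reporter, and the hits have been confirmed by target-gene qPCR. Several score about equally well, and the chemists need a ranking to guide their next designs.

**Action:** Retest the hits in matched wild-type and p53-knockout cells before ranking them, using both assays. Verify the knockout by blotting drug-treated cells. Include etoposide, which damages DNA without displacing histones and should activate only the wild-type reporter, and CBL0137, which should activate both.

**Reason:** Intercalators that destabilize nucleosomes, such as doxorubicin, can induce the reporter without p53. At least one induces endogenous targets that way as well. Ranking on wild-type signals could therefore steer the chemistry toward chromatin damage, despite the qPCR confirmation.

**Ranking:** Use closely spaced doses to catch narrow peaks. Calculate treated/vehicle and treated minus vehicle per cell for each genotype, checking that knockout signals exceed background. Favor strong responses that knockout abolishes. Flag persistent responses as at least partly p53-independent, and assay those compounds for histone loss and DNA damage.

**Limits:** Only a few intercalators have been characterized this way, and results are inconsistent among laboratories. Check each candidate instead of assuming that the whole series behaves alike.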